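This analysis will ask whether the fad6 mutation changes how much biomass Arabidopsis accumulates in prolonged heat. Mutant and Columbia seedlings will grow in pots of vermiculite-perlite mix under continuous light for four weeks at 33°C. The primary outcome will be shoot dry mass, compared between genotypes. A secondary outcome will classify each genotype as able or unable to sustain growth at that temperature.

Maintain at least 80% relative humidity, logged at plant height. Informal experience indicates that these genotypes need about that much to grow for weeks above roughly 32°C, so arrest in ordinary chamber air would not justify classifying either as unable to grow at 33°C. If humidification is expensive, first grow a few seedlings of each for four weeks at 33°C in three groups: ordinary air with normal watering, ordinary air with sub-irrigation, and humid air with normal watering. Count new leaves, and adopt the cheapest condition that supports growth equally well.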